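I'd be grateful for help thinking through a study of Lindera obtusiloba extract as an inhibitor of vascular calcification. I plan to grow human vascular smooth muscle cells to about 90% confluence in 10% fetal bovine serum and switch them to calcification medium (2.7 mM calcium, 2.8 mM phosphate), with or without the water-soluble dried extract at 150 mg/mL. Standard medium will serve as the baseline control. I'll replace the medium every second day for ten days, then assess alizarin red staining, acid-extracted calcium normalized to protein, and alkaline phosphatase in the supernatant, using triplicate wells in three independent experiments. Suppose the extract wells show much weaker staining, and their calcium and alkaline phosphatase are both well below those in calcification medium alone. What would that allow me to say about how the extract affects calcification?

Alizarin red and acid-extracted calcium both report mineral retained in the well, while supernatant alkaline phosphatase depends on how many cells are present and how much enzyme they release. All three can fall without any regulation of calcification, and your dose makes that a serious concern.

At 150 mg/mL, the medium would be 15% extract by weight per volume, roughly a thousand times a typical cell culture dose. If even half were small molecules averaging 300 Da, they would add roughly 250 mOsm/kg to medium that starts near 300. Ten days of that, with concentrated plant phenolics, would probably kill or detach most cells. Dying cells can nucleate mineral, but a detached layer takes its mineral away at each feed, and leaked enzyme is discarded too. Normalizing to protein won't rescue this, because residual serum and matrix protein remain, and polyphenols inflate BCA and Lowry readings.

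The extract could also act directly on the chemistry. Just 1% of its mass as calcium-binding acids of about 200 Da would give roughly 7.5 mM, exceeding your 2.7 mM calcium. That, or acidification, could prevent precipitation without involving cells. Its colour and enzyme-binding tannins could also distort the phosphatase assay.

So an extract with no specific anticalcific activity would probably give exactly your result. You could say only that less mineral remained, most likely through toxicity and calcium binding. First check whether you meant 150 μg/mL. Then test roughly 10 to 300 μg/mL, checking pH, osmolality and live cell counts through day ten, and avoiding MTT, which polyphenols reduce directly. Measure free calcium and precipitation in cell-free medium, and assay phosphatase in washed cell lysates with an extract-spiked control. Less mineral at a dose that preserves the cells and free calcium would support inhibition of calcification in this model.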